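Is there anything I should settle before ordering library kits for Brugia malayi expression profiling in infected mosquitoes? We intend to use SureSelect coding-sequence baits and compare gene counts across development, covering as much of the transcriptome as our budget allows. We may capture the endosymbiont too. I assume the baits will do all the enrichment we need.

Plan to select poly(A) RNA before the worm capture, and set aside total RNA first for Wolbachia. Despite the coding baits, plenty of rRNA comes through from unselected libraries. Expect only a fifth to a third of worm reads to be coding, against nearly half after selection. Overall, skipping selection takes about two to six times more sequencing for the same counts, and faint genes can go missing.

Results vary from lab to lab, so run a shallow total RNA capture of your most lightly infected sample before buying everything. Align to host and targets in one reference. Retain multimappers, or you will hide the rRNA, and don't count genes overlapping rRNA as coding. Then divide the coding counts you want by (target-mapped fraction × coding fraction) to get the reads required.

If that number fits your budget, you can stay with total RNA. If rRNA pushes it out of reach, test a selected aliquot of the same extract, and order selection reagents for the whole series if it performs better.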